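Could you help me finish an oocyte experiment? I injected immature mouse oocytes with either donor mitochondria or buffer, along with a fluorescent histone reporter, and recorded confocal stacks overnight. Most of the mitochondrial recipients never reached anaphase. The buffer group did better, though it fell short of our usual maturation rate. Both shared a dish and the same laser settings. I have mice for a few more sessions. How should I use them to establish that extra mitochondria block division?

Most people would film more oocytes to strengthen the statistics. But if extra mitochondria make oocytes less tolerant of imaging, every session will repeat the same misleading gap. Shared settings cancel imaging stress only when both groups are equally sensitive, and your sluggish controls suggest that stress is present.

Spend the mice on oocytes that are never filmed. Divide each batch of mitochondrial and buffer recipients between microscope and incubator, matching reporter, medium and timing. Score polar bodies in all four groups at the same hour. Confirm segregation with chromosome spreads, since extrusion can happen without it.

In each location, subtract the mitochondrial group's proportion dividing from the buffer group's. The difference between these two deficits estimates how much depends on imaging. Its standard error is approximately √[Σp(1−p)/n], summed over the four groups, with p the proportion dividing and n the group size. Check that batches agree.

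Attribute to the mitochondria whatever deficit remains in the incubator. If it vanishes, with an interval tight enough to exclude a meaningful effect, report an imaging-dependent failure.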